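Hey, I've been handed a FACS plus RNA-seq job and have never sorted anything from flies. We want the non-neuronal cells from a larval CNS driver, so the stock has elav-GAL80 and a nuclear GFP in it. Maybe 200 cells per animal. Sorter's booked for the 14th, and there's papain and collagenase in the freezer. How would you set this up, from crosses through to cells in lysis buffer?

I'd sort live cells from about 100 CNSs per replicate, with three or four replicates. Recovery may be only 10 to 30 percent, so plan on a low-input kit such as Smart-seq2. Book a pilot before the 14th, and stain with anti-Elav and anti-Repo to check that GAL80 really excludes neurons. Do that now, across the brain and nerve cord, because whole groups can escape repression and would sort with your cells. If you find GFP in neurons, add more GAL80 and restain, or use a narrower driver.

If the stock carries everything, just expand it. Otherwise, cross about 50 virgins to 20 males per bottle, using larval-scorable balancers. Collect eggs five days ahead at 25C for wandering larvae, plus GFP-negative controls.

Dissect into cold Schneider's medium for under an hour, ideally with helpers, removing discs and salivary glands, which may be green. Rinse in Rinaldini's solution, then digest in papain and collagenase, 1 mg/ml each, for 30 to 45 minutes at 25 to 30C. Triturate gently with BSA-coated tips, dilute with cold medium containing serum, spin at 300 g for five minutes, resuspend and filter at 40 microns.

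Add DAPI and use a 100 micron nozzle at about 20 psi, gating GFP-positive, DAPI-negative singlets. Warn the operator that fly cells are tiny and resemble debris. Sort into 350 microliters of RLT Plus with mercaptoethanol for micro-column extraction, vortex and freeze on dry ice. Keep GFP-negative cells to check enrichment.

If the pilot yields poorly, sort nuclei instead, since large, branched glia tear easily.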